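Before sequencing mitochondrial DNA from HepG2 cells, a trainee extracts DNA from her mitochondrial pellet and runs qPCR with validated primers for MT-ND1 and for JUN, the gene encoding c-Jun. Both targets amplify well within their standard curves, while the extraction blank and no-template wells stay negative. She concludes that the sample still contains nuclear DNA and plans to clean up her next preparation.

Question 1. When does a Jun signal in a mitochondrial fraction fail to demonstrate nuclear contamination?

It fails when the signal comes from protein. The c-Jun and Jun-D proteins also localize to mitochondria in certain cells, including HepG2, so a western blot needs a structural marker such as histone H3 to decide the matter.

Question 2. Does that concern affect her conclusion?

No, because she measured DNA. The JUN gene lies on a nuclear chromosome and stays there wherever its protein travels. The mitochondrial genome has no copy. With specific primers and negative blanks, amplification means that nuclear DNA is present, and she needs no H3 blot to establish it.

Question 3. What should she do next?

She should proceed with the ordinary cleanup. That means homogenizing more gently, spinning at about 720 × g for 7 minutes, keeping the upper 70% and repeating that spin before collecting mitochondria at 10,000 × g for 12 minutes. She can then rerun the same qPCR. Less JUN relative to MT-ND1 will indicate a cleaner sample.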